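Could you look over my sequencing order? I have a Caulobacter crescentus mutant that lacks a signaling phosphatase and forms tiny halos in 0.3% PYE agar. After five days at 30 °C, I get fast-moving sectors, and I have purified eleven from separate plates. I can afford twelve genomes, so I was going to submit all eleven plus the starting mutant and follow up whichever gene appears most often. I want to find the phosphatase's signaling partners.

Give three of those slots to independent wild-type isolates picked from halo edges after the same five days. Use the rest for both unselected parents and seven escapers. Match the agar, temperature, lighting and purification, and pick the wild-type edges even if they look smooth.

Soft agar can select faster spreaders from perfectly motile cells. A general adaptation could therefore appear in every escaper and top your list, while each true signaling partner appears only once.

Subtract the appropriate parent's variants, remembering large deletions. Mark any gene hit in both backgrounds as a probable assay adaptation, whatever the substitution. Then look for operons or pathways that collect the mutant-specific hits. If losing the phosphatase leaves a response overactive, damaged activators are especially promising.

Three controls will miss a gene mutated in half of wild-type lineages one time in eight, so check any doubtful gene in extra edge isolates.

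The evidence for this pattern is limited, and shared mutations might help the rescue. Rebuild candidate and adaptation separately and together in your starting mutant, put the adaptation into wild type, and measure halos before new sectors emerge.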